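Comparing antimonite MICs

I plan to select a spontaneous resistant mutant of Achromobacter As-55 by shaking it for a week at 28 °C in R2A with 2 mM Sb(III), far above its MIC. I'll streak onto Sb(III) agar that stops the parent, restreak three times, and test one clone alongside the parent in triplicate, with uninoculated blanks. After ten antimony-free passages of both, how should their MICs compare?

I first need to ask what would grow during a week at a concentration far above the parent's MIC. A rare resistant mutant could take over, but so might cells that merely survived or temporarily induced their defences. The later steps separate these fairly well. Survivors without resistance should fail on agar that stops the parent, and repeated growth from single colonies on that agar favours a heritable change. Ten antimony-free passages then dilute away any induced proteins.

Could I have picked a contaminant? Restreaking would purify one just as well as a mutant, and blanks in the MIC assay would not reveal its ancestry. But it would have to enter a pure culture handled aseptically and also grow in 2 mM Sb(III), which excludes many casual contaminants. Against that, I have a large population of Achromobacter in which a single change in uptake or efflux regulation could be enough. A descendant seems much more likely. I would confirm identity when sequencing the clone to find its mutation, but I see no particular reason to expect an intruder.

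I also wonder whether resistance could disappear without selection. A gene amplification can collapse, and a costly mutation can be overtaken by revertants. For the MIC to return to the parental value, though, sensitive cells would have to replace the resistant ones almost completely, since even a modest resistant minority can grow out in an MIC test. Over ten passages, roughly 70 to 100 generations at typical dilutions, that is possible but unlikely for an ordinary point mutation or deletion.

I therefore expect the selected clone to retain a clearly higher Sb(III) MIC than the equally passaged parent, probably above 2 mM if tested in comparable R2A conditions, while the parent's stays about where it began. That would support stable, heritable resistance, with the exact fold difference left for the assay to establish.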